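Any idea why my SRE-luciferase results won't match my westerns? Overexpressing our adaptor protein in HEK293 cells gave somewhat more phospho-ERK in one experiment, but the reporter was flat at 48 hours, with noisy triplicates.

My best bet is that any effect is small and the reporter is missing it. Serum raises SRE background, partly independently of ERK, and 48 hours allows feedback to erase a difference. One western could also be chance, so repeat it three times, normalizing to total ERK.

Switch to 0.5% serum about six hours after transfection and read at 24 hours, blotting parallel wells. Titrate the adaptor with total DNA constant, since excess can inhibit signaling. For the noise, use a master mix, Renilla normalization and poly-lysine coating.

Include EGF at 0.5 and 20 ng/mL, allowing five minutes for blots and six hours for luciferase. If high EGF fails, troubleshoot the reporter. If it works but your adaptor does nothing even at low EGF, try EGR1 qPCR before calling it negative.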